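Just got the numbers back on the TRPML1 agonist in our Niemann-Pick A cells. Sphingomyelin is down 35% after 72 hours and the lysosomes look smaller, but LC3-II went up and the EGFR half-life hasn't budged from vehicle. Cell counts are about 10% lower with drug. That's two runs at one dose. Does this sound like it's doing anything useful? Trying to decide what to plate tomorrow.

Yes, it looks promising. Less sphingomyelin and smaller lysosomes both suggest reduced storage, possibly through lysosomal exocytosis. A 10% drop in cell number is unlikely to explain a 35% fall, but normalize per cell or to phosphatidylcholine if you haven't.

The LC3-II rise is the main thing to resolve, since it could mean more autophagosome formation, which is expected with TRPML1 activation, or blocked clearance. Unchanged EGFR turnover argues against a general lysosomal block, and only counts as failed rescue of that receptor if your untreated cells are slower than healthy ones.

Tomorrow I'd plate these in priority order, with matched DMSO:

- Run a 72 hour dose response in triplicate, with vehicle and 0.1, 0.3, 1 and 3 times your current dose. Measure sphingomyelin, lysosome size, cell counts and a dead cell stain. Include healthy cells with and without drug to show how close to normal you get.
- Test flux with vehicle and agonist, each with or without 100 nM bafilomycin A1 for the last 2 to 4 hours, and blot LC3 and p62. If agonist plus bafilomycin gives more LC3-II than bafilomycin alone, formation has increased. If bafilomycin adds little to the agonist and p62 accumulates, suspect a block.
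- If cells allow, add the TRPML inhibitor ML-SI3 at about 10 µM, alone and with agonist, to see whether the benefit depends on the channel. Recombinant acid sphingomyelinase makes a good positive control if you have it.

Save the medium and spin out debris. More extracellular hexosaminidase without more LDH would support exocytosis over leakage. Include a medium blank, because serum contributes both activities.

I'd pursue the compound if storage falls with dose while flux and survival hold up. If clearance only appears alongside cell death or blocked flux, try shorter daily pulses or a chemically different agonist. The next EGFR chase can wait until you've picked a dose. Pair it then with a receptor that enters by another route, such as the lipid raft protein CAR (coxsackievirus and adenovirus receptor) if your cells express it, since EGFR alone can miss both a defect in other cargo and its rescue.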